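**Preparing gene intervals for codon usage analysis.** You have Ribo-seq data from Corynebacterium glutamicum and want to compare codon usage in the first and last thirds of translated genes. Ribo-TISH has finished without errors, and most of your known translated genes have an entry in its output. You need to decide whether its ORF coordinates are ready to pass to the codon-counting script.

Test their extent first. In bacteria, Ribo-TISH mostly outputs short nested fragments, so a call's "first third" may lie near the gene's end. Matching stop codons will miss this, because in-frame fragments share them. Count known coding regions with 70% reciprocal overlap using `bedtools intersect -u -s -f 0.7 -r -a known.bed -b orfs.bed | wc -l`, then repeat with 0.01 and 0.9. A count that plunges as the threshold rises points to truncation. Confirm this in a genome browser and, if so, use annotated coordinates or a caller that predicts full-length ORFs.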